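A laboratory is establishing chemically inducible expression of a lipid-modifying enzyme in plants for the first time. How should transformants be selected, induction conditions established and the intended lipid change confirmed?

A good default is the estradiol-inducible XVE system driving a tagged enzyme, with a catalytically dead version and an empty vector transformed in parallel. Dexamethasone-inducible pOp6/LhGR is an equally sound choice, particularly for tissue-specific work. Ethanol suits soil-grown plants, but its vapour readily induces controls.

In Arabidopsis, select 20 to 30 independent T1 plants without inducer and test detached leaves for induction. Keep lines with negligible background, normal growth and 3:1 marker segregation in T2, then take three to homozygosity. Retest each generation and save early seed, because silencing is common.

To establish conditions, transfer five-day-old seedlings to 0, 0.1, 1 and 10 µM β-estradiol with matched solvent, sampling at 0, 3, 6, 12 and 24 hours. Use fresh plates without selection, and follow protein by blot or fluorescence. Choose the lowest dose and earliest time that change the lipid, since longer induction brings compensation and secondary effects.

Confirm that change biochemically in each line, as expression does not prove activity. Use 32P labelling with thin-layer chromatography for phosphoinositides and phosphatidic acid, or mass spectrometry for abundant lipids and acyl composition. Quench immediately, with acid for phosphoinositides or hot isopropanol for general lipids, to stop phospholipase D. Measure substrate and product in at least three biological replicates, including mock-treated plants and induced inactive-enzyme controls. A biosensor may then show where the change occurs, but validate it against these measurements before using it to choose lines. In Arabidopsis roots, PH-PLC can stay cytosolic despite a large induced rise in PI(4,5)P2, so for a PI4P 5-kinase, look for loss of a PI4P sensor from the plasma membrane as supporting evidence.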